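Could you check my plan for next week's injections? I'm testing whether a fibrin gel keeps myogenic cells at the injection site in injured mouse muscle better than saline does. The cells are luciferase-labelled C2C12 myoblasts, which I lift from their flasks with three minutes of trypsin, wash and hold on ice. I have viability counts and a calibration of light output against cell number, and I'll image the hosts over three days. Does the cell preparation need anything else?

Your usual preparation will do. I would add p38 and JNK inhibitors if you were releasing stem cells from fresh muscle, since that lengthy tissue digestion triggers both kinases and weakens the graft before it is injected. C2C12 is an established, proliferating line, and you are only lifting it briefly from plastic, so that step never occurs. Neutralise the trypsin, divide one suspension between gel and saline, and inject equal numbers of live cells promptly. Alternate between the groups so that waiting times match, then image as planned.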